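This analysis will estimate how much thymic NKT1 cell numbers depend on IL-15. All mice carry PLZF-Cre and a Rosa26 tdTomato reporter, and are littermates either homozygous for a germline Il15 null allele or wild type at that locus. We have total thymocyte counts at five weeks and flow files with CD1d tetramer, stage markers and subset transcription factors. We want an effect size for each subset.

The usual first choice is to compare absolute counts between genotypes, and that is correct here. Deletion timing matters when PLZF-Cre must remove the gene, because late excision and lingering protein can conceal a requirement. These mutants have never made IL-15, and Cre only switches on their label.

We will multiply each subset's fraction of live thymocytes by total live thymocytes, gating on tetramer binding. We will report null-to-control ratios with confidence intervals, treating each mouse as one replicate. These estimate the effect of lacking IL-15 throughout the animal.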